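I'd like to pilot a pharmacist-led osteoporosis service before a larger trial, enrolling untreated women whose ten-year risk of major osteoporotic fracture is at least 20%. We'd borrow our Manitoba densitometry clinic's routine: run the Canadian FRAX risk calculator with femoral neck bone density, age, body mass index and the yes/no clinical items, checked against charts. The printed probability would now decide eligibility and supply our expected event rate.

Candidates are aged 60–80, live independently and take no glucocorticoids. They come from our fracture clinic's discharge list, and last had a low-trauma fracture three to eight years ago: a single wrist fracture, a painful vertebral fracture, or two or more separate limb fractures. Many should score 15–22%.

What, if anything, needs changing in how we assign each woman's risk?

Your clinic uses FRAX on a broad mix of referrals, so let's see what changes with this list. The Canadian calibration suits these women, their ages are in range, and there's no glucocorticoid dose to worry about. Risk spikes just after a fracture, which FRAX misses, but at three to eight years the steepest part has passed.

Then there's the previous-fracture box. A single yes gives everyone the same weighting, an average over different fracture histories. That works across a mixed clinic, where the errors partly cancel. But you're selecting individuals from three quite different groups. With the same age, bone density and other answers, a woman with one wrist fracture gets the same number as one with a painful vertebral fracture or several limb fractures. I'd expect the last two to be at higher risk than printed, and the first to be near or somewhat below it. Bone density captures only part of that difference, and checking charts just confirms the same yes.

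Is that enough to matter? If everyone scored 35%, it wouldn't affect entry. But a printed 17% needs only about a 1.2-fold correction to cross 20%, which is plausible for those histories. You could turn away women the service is meant for while admitting lower-risk women with wrist fractures. Your expected event rate would also be off by an amount that depends on the mix you recruit.

So I'd keep FRAX as the starting point, but take fracture site and number from the charts and apply a prespecified adjustment for them before using the 20% cutoff, including for women who initially score below it. Base expected events on the adjusted risks of those enrolled. Since the adjustment is itself approximate, size the larger trial against a plausible range of corrections.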